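Continuous flavopiridol does not guarantee continuous suppression of CDK9's target, even when the drug is refreshed daily. In zebrafish larvae treated from 24 hours post fertilisation (hpf), Ser2 phosphorylation of RNA polymerase II (phospho-Ser2) falls, then returns to normal by 96 hpf. Meanwhile, gata4 mRNA switches from reduced to elevated. Reading a late sample as simply "CDK9 inhibited" therefore misleads, because the apparent direction of regulation depends on when you harvest.

**Is confirming low phosphorylation at harvest enough?**

No. In human colon cancer cells given the CDK2/9 inhibitors seliciclib or CCT068127, MCL1 mRNA falls within hours but rebounds within a day, while phospho-Ser2 stays low.

**Why does phosphorylation recover in larvae?**

Feedback is possible. Cdk9 protein rises, which is a supporting clue but not a general response to inhibitors. Alternatively, older larvae may absorb less drug or clear it faster, so confirm that your dose works at each age.

**What should I do?**

Before inferring regulation from prolonged treatment, measure the transcript and phospho-Ser2 within the first few hours and at harvest, against same-age vehicle controls. Include total polymerase II if possible. Validate your RNA reference, because inhibition can also lower housekeeping transcripts.

If phosphorylation recovers, or the transcript change fades, reverses or appears only late, report a response to prolonged exposure, without assigning a cause. If phosphorylation stays equally low and the transcript change holds, use the harvest sample. If phosphorylation never falls, establish inhibition first.

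**Which sample gives the direction when they disagree?**

Try the earliest RNA sample with confirmed inhibition first, since a day can already be too late. Flavopiridol also inhibits other kinases, so check genetically before attributing the change to CDK9. Measure how much protein you remove, because an unchanged transcript after weak knockdown settles nothing.

**How widely does this hold?**

Phosphorylation recovery is established in whole larvae at 3 µM flavopiridol, without correction for polymerase abundance. Genes differ: gata5 and gata6 are at control levels after a day's exposure, then rise. Other doses, inhibitors and individual tissues need their own check.

**When is one time point enough?**

An endpoint comparison is right for the net effect of dosing on survival or heart function. An early sample counts as inhibited at a validated dose, age and timing. To infer regulation from anything later, measure both transcript and phosphorylation early and at harvest, because low phospho-Ser2 does not rule out transcript rebound.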